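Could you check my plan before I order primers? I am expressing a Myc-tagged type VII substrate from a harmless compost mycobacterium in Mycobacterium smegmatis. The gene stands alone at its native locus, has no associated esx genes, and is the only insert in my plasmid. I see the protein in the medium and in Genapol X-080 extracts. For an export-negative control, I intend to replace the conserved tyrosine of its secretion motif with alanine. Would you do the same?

Yes, order the primers. I would choose differently for a substrate encoded with its own upstream esx pair. In that arrangement, a motif mutant can disappear from the medium while staying extractable, and deleting the pair is the better first control. Your gene has no such pair, so the usual motif substitution is the sensible choice.

Change only the tyrosine, keeping the promoter, ribosome-binding site and Myc tag as they are. Grow the mutant beside the parent and blot whole cells, medium, Genapol extract and extracted pellet from equal amounts of culture. Reprobe for a cytosolic protein to assess lysis, and for a native surface protein to show that the detergent did its job.

As with any new control, look for a clear band in the cells and none in the extract or medium. The cellular band does not have to be stronger than the parent's. With that pattern, use the mutant as planned, and add anti-Myc staining of intact bacteria if you want to claim surface exposure.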